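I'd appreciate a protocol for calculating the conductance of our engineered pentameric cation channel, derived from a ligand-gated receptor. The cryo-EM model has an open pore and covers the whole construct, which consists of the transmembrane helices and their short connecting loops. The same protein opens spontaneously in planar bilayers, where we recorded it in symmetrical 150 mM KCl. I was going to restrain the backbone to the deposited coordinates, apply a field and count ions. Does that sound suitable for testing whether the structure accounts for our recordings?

Restraining to deposited coordinates causes trouble when it freezes an overly compact extracellular domain. Narrow entrances between the subunits then starve the pore, and the protein needs about a microsecond of free relaxation before voltage is applied. Your construct has no extracellular domain, so ions reach the pore directly from solution. Your recordings also come from that same construct. Go ahead as planned.

1. Embed the model in lipids resembling your bilayers and add 150 mM KCl. Match the recording temperature and assign protonation states for the recording pH.
2. Minimize the system and restrain the backbone to the deposited coordinates at 5 kcal/mol/Å². This guards against collapse and distortion under voltage.
3. Equilibrate the lipids, water and side chains until the box dimensions and pore water count are steady. Confirm that no lipid was trapped in the pore during setup.
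4. Fix the box height, Lz, and apply a field E = V/Lz along the membrane normal for 0, ±100 and ±250 mV. Run at least three independent 150 ns replicates at each voltage.
5. Count complete crossings for each ion species, keeping track of direction and charge. Calculate I = Q/t, where Q is the net charge transferred. One elementary charge per nanosecond is about 160 pA. Extend runs with few crossings, and check that the current at 0 mV is zero within error.
6. Fit current against voltage separately for the inward and outward directions. Estimate uncertainties from the spread among replicates, and check whether the highest voltages depart from linearity.
7. Compare both conductances and their ratio with your bilayer measurements, using the same sign convention.

Agreement in both directions would support the structure as the conducting state of this construct. If they disagree, examine sampling, protonation, ion parameters and the modelled pore itself.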